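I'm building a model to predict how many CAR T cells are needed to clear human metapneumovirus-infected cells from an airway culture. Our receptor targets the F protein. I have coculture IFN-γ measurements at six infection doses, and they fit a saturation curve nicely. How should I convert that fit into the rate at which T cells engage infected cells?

Hold off on converting it. F is also on free virions, which increase with infection dose and may stimulate your CAR without any infected cell being engaged.

First, expose T cells to a range of purified virion doses without airway cells, including irrelevant-CAR and non-transduced controls, and measure IFN-γ at 24 hours. A CAR-specific response means your fit may mix two stimuli. Subtraction will not reliably separate them, because they may not be additive. Confirm surface F on the targets, then base your clearance parameter on directly measured specific lysis.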